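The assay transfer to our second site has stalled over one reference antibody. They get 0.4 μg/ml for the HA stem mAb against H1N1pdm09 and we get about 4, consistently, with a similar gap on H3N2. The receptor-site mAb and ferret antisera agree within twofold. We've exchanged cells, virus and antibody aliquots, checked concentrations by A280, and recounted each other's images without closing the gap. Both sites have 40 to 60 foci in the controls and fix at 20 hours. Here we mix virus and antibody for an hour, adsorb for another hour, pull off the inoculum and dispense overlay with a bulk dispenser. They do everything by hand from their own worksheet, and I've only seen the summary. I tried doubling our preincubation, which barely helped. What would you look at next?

My bet is that their antibody stays on after adsorption, either because they add it to the overlay or because they overlay without removing the inoculum. Yours comes off with the inoculum. Stem antibodies also limit spread, keeping infected cells from becoming countable foci, so removing them can cost about tenfold in potency, which longer preincubation won't restore. Receptor-site antibodies and antisera mainly block attachment, so should shift less.

Get the actual worksheet and have someone talk you through that step. Then run three arms side by side with both mAbs: inoculum removed, inoculum left on, and inoculum removed with matching antibody concentrations in the overlay. If only the stem mAb drops toward 0.4 μg/ml, write antibody in the overlay into both protocols, along with a minimum focus size.

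If nothing shifts, compare trypsin concentration and overlay composition, which affect spread, then hand-overlay a plate to check the dispenser. Failing that, watch their run on video.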